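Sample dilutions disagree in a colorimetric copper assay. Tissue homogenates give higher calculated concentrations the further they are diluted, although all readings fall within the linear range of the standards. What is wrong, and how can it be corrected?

Something in the homogenate is suppressing the colour, most likely proteins and thiols that hold copper back from the reagent. Dilution weakens that competition, so your most dilute results are probably closest to the truth, though they may still be low. Linear standards cannot reveal this.

Release the copper before assaying. Incubate homogenate in about 1 M HCl for 15 minutes, add trichloroacetic acid to 5 to 10%, and spin. Bring the supernatant into the assay's pH range and add fresh ascorbate if you use bathocuproine or bicinchoninate. Treat standards and blanks identically.

A copper spike at two or three dilutions is the quickest check. Poor recovery that improves on dilution confirms suppression. Check the final reaction pH too, since concentrated or acidic samples can overwhelm the buffer and need neutralising. If recovery is good throughout, suspect copper in the diluent or an undersized blank, because a small constant error gets multiplied by the dilution factor. Assay the diluent alone and make your standards in it.

Leave EDTA and DTT out of the homogenisation buffer, as both interfere and survive protein precipitation. Aim for dilutions agreeing within about 10% and recoveries of 90 to 110%. Failing that, digest in nitric acid and peroxide, then measure by atomic absorption or ICP-MS.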